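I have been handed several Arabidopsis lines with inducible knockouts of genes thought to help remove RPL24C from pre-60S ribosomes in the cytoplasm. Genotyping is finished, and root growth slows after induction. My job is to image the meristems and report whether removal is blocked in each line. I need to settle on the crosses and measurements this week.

My instinct is to cross in RPL24C-YFP and wait for the cytosol to brighten, as it would in yeast or human cells. But in these meristems its cytosolic signal already matches the nucleolus, and a block makes it go down. I would call a true defect negative. The microscope adds free and bound protein, so more could be stuck on particles even with less present overall. I cannot say whether synthesis, degradation or the tag explains the decline.

What I really need is a protein that is scarce in the cytosol and cannot get off the particle until RPL24C does. I will use NOG1-1 with YFP at its N terminus. BUD20-YFP can be my reserve, since its support is only qualitative.

First I will look at uninduced roots, and change reporter if the cytosol comes close to the nucleolus. I will also give seedlings 10 µg/mL leptomycin B, expecting nuclear retention if the fusion shuttles.

About three days after induction, I will image knockouts and controls without touching the settings. Wherever the targeted protein carries a second fluorescent tag, its disappearance will tell me which cells to measure.

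My score will be mean cytosolic intensity minus background, and I am looking for an increase. I can also divide by the background-subtracted nuclear intensity, but an emptier nucleus would inflate that ratio by itself. The imaging evidence is too thin to lend me a cutoff, so mine must come from the spread among control roots.

Could another maturation fault strand NOG1-1? It could, and I am assuming the yeast release order. I will therefore start callus now, harvest it six days after induction, and collect cytosolic 60S fractions from sucrose gradients for mass spectrometry. After normalizing to total signal, I want RPL24C, NOG1-1 and BUD20 all above control levels before I report a block.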